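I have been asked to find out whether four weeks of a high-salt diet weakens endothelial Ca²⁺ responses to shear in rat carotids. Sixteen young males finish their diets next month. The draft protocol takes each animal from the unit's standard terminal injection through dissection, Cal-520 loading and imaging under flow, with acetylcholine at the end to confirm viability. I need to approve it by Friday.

Run as drafted, this could report that salt makes no difference simply because both groups had been silenced. I need to know what is in that injection. Pentobarbital sold as Pentoject can leave almost no cells responding to flow, although the same dose of Euthatal leaves the response intact. The suppression outlasts dissection and washing.

My viability check would miss it. Flow appears to make the endothelium release its own acetylcholine, and adding the agonist skips that step.

I will therefore specify rising CO₂ at our approved fill rate, followed by femoral exsanguination. If the unit requires pentobarbital, I will note the brand, manufacturer, batch and excipients, then compare that product with CO₂ in a few spare rats. The brand evidence comes from one laboratory, so I want to test our own bottle.

Nearly all control cells should respond to 2–2.5 dyn/cm² without agonist. I will count responses to 100 nM acetylcholine separately. If controls respond only to acetylcholine, I will examine perfusion and the drug record before interpreting anything about salt.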